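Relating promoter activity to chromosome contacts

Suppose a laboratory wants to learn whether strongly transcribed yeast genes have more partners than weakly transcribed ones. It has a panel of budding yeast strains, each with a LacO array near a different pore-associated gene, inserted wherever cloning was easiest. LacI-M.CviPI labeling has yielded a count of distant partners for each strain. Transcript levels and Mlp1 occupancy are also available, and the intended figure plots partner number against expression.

The plot is meaningful only if the strains are similarly able to detect partners. An array within about 3 kb of a pore anchor reports several times fewer distant contacts than one 6–9 kb away, and the gap can exceed tenfold. Restricted movement is the probable cause, although it has not been measured directly. If the highly expressed genes happened to receive the closest insertions, a real positive relationship could vanish or reverse. Dividing by local methylation will not repair this, because local signal changes little with placement.

Begin by tabulating the distance from every array to its nearest Mlp1 peak, searching upstream and downstream. Plot partner number against that distance, looking for a step near 6 kb. Next, remake the close strains with arrays at about 7–9 kb, holding repeat number, induction and calling thresholds constant. Only then relate counts to expression, using loci with comparable spacing.

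Where rebuilding is impractical, analyze close and offset arrays separately. The evidence is too thin to supply a correction factor, but mapping one gene from both positions shows how much placement matters at that locus.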